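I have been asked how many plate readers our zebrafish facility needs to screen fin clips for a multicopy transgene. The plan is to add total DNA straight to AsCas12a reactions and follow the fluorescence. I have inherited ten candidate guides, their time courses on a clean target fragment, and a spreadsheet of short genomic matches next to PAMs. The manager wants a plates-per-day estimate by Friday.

Throughput depends on reaction time in fish DNA, which none of these files gives me. The enzyme pauses wherever a PAM adjoins a seed match. Even with equal numbers of these decoys, one guide can be held back severalfold more than another, so I cannot apply a common correction or scale by the counts.

I need the right guide first. For each, I'll score the eight spacer bases closest to the PAM, as they read in the RNA. I want five or more A or G bases, then little GC, which means plenty of adenine. Seeds full of pyrimidines, above all uracil, go last because they tend to lose the most time. Matches in abundant repeats also count against a candidate.

Composition only ranks guides, and its support comes mainly from synthetic random DNA. I'll therefore run my favorites in triplicate at realistic target levels, with and without wild-type DNA, subtract no-target controls, and find the time to half plateau. The shortest half-time with fish DNA picks the guide, and that guide's curve sets my throughput estimate.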